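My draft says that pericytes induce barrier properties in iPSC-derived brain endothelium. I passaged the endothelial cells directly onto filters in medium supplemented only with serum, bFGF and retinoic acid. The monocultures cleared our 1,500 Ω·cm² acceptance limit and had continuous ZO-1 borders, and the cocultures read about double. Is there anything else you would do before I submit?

Monoculture resistance depends heavily on how well the cells settle after passaging. Without ROCK inhibitor it can fall by half while passing both your checks, and pericytes can restore that half.

Repeat the experiment with and without 10 µM Y-27632 at seeding, even for unfrozen cells. Withdraw it at 24 hours, then place half of each set over pericytes. Keep “induce” only if cocultures beat a high, stable, treated monoculture. If that monoculture catches up with them, write “rescue.” How widely this happens across lines is uncertain, so let your own comparison decide.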